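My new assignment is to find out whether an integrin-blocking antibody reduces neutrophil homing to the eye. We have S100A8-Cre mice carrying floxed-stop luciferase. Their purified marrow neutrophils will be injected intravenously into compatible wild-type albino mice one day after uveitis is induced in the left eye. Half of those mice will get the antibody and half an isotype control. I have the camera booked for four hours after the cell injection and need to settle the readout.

The first thing anyone would try is to keep the neutrophil line, draw a region over the eye, and compare flux between groups. Is there any reason I shouldn't?

I would hesitate if I were imaging the reporter mice themselves. In those animals, tissue around the eye gives off substantial light that varies by session, and S100A8-Cre can fail to distinguish an inflamed eye from its partner. Skin expression is suspected. On the limited evidence available, I would then pick LysM-Cre and scale the difference between eyes to fur brightness.

But my recipients are wild type. Their skin has no luciferase, so the only reporter light comes from cells I inject. Changing drivers would gain nothing, and dividing by nearly dark fur would add noise. The ordinary design stands.

1. I will check donor cell purity and viability, then give each recipient the same number, spreading each preparation across both groups.
2. I will randomize treatment and include a few mice with uveitis that get luciferin but no cells, to establish the detection floor.
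3. At four hours, I will image anesthetized mice with dilated pupils, keeping the luciferin batch, dose per body weight, ten-minute delay and head position constant.
4. I will choose an exposure that clears camera noise without saturating, and measure total flux in identical regions over both eyes.
5. I will subtract instrument background and compare left-eye flux between antibody and isotype groups, reporting the effect with a confidence interval. Each mouse counts once, and the right eye shows how much signal appears without induction.
6. Afterward, I will check ocular neutrophils by flow cytometry in a subset, dye-labeling the donor cells beforehand so I can identify them.

I will describe the result as relative donor cell accumulation in the eye region, since the camera cannot separate the globe from adjacent tissue.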